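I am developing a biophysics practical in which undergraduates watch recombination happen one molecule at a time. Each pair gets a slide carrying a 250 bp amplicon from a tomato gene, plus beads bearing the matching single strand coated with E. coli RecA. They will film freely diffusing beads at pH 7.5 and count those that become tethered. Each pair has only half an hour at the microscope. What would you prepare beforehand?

Rebuild the target first, because a short, fully paired amplicon will give your students almost no exchange at that pH. Anneal the 5′-anchored, 250-nucleotide strand to a 176-nucleotide partner covering its middle. Each end then has 37 unpaired nucleotides complementary to the invader, which probably help it get started. Gel-purify this hybrid so that bare strands cannot capture beads. Roughly one or two encounters in ten should leave a wash-resistant tether, with little capture when RecA is omitted. The design has not been widely tested, so rehearse both reactions before class.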